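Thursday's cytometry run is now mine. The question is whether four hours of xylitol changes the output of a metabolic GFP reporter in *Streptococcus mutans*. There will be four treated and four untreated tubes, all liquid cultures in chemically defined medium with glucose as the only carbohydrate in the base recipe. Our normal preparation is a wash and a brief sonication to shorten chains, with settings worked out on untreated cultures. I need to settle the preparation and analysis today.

Will settings from untreated cells carry over to xylitol? I would doubt it with established sucrose-grown biofilms. There, stress raises the lectin GbpC, which is thought to bind cells into the glucan matrix, and the hardest sample to disperse has to dictate the sonication time. These cells, however, grow in suspension on glucose. They have no sucrose from which to make glucan, and the defined medium supplies no dextran. Even if the lectin is induced, it has no matrix to grip, so I will use the normal preparation.

I will wash all eight cultures, resuspend them at matching density in filtered saline and give each the same brief sonication. A strain without GFP will establish the background. I will hold detector settings constant, apply our usual scatter and singlet gates, and collect the same number of events per tube.

For each culture I will subtract background from the median fluorescence. The result will be the treated-to-untreated ratio of those values, with uncertainty calculated across cultures.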